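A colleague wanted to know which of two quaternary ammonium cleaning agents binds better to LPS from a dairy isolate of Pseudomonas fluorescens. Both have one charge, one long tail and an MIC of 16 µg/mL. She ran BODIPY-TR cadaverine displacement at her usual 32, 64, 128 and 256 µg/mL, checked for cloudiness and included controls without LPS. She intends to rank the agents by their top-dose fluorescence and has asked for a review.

Every dose is at least twice the MIC, which is where the signal from singly charged surfactants can start to fall. The likely reason is that displaced dye crowds into micelles of surfactant and LPS and becomes quenched again. The dimmer agent could therefore be the better binder. Her checks cannot settle this, because such micelles require LPS and may leave wells clear. They can also form below the agent's own critical micelle concentration.

She should repeat the plate at 2, 4, 8 and 16 µg/mL, where displacement may already be substantial. This range is borrowed from limited experience with E. coli LPS, so a pilot up to 64 µg/mL with her own LPS should come first, using the same dye level, buffer and timing. An early peak would call for lower doses.

She should subtract the LPS-plus-dye baseline and express each increase as a percentage of that given by excess colistin. The agents should be compared at equal molarity where both curves climb. Declining points belong in the report but outside any fit, and a peak must not be called saturation.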